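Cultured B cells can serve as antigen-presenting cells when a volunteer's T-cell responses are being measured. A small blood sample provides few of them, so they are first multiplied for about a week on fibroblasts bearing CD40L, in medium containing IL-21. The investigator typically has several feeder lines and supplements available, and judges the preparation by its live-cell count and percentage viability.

When number is the goal, use approximately 10 ng/mL IL-21 and omit IL-4. Combining every available stimulus can backfire, because IL-4 can depress survival and recovery even at 1 ng/mL, and more so when each feeder displays abundant CD40L. If the work also requires IgE switching, supply a little IL-4 at the outset and use a generous layer of weakly expressing feeders, which favours first-week growth. These patterns are not established for every system. Check them by growing cells on each line with and without IL-4, and assess antigen presentation separately.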